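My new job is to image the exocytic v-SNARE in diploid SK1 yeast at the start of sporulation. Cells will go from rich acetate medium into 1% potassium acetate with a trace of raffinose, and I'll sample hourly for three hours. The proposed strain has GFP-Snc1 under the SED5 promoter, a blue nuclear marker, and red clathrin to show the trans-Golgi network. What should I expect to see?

My mental picture of these labels comes from growing cells, often with the reporter overproduced. Neither condition holds here. A label moved that far from its usual setting may stop showing its usual compartment, and I can't assume that its paralog would follow it.

The nearest case I know is starvation in 2% acetate. There, GFP-Snc1 at this low level is diffuse in all but a few percent of cells, and clathrin leaves the Golgi. Yet the trans-Golgi network is still present, remodelled and brightly labelled by GFP-Snc2. So my guess is haze in green and red, which I could mistake for an early sporulation event that removes v-SNARE compartments. It is only a guess, since my strain and media differ and the split between the paralogs has no known explanation.

To settle it, I'll build the matching Snc2 strain, with one N-terminal GFP at its own locus and the same promoter. Both strains will get Drs2-3×mCherry as the red marker, because a membrane-spanning protein can't be shed as a coat can. I'll count cells with foci before the shift and at each hour. If Snc2 stays punctate and overlaps Drs2 while Snc1 fades, I'll run the project on Snc2.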